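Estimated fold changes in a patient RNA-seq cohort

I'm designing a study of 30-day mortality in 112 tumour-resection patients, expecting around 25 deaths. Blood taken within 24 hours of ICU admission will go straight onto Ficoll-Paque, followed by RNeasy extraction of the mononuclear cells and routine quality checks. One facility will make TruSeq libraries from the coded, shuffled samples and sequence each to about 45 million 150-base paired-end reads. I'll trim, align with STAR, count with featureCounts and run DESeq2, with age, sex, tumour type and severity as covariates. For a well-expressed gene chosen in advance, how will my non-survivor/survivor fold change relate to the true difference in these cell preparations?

A monocyte drawn from one of these patients spends roughly an hour or two being layered, spun and washed. It may induce some immediate-early transcripts, but prompt processing limits this, and cells from both outcome groups take the same journey. Lysis then fixes the RNA population that is to be measured.

From there, a transcript is copied, amplified and sequenced in a coded, shuffled library. To mimic mortality, batch effects would have to track outcome, which shuffling makes unlikely. DESeq2 normalises depth differences, and a gene with thousands of reads has counting noise of only a few percent. Alignment losses are generally similar in both groups and cancel in the ratio.

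The monocyte's neighbours may differ, since sicker patients can have fewer lymphocytes and more low-density granulocytes in the layer. That matters for claims about regulation within cells, but it is part of the true difference between these preparations.

The fold change should therefore be an approximately unbiased estimate of the covariate-adjusted difference in relative expression. With 25 deaths, 87 survivors and an assumed between-patient standard deviation of 0.5–1 log2 units, the 95% interval would be roughly ±0.25–0.5 log2 units. Choosing the gene in advance avoids inflation from selecting top hits.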